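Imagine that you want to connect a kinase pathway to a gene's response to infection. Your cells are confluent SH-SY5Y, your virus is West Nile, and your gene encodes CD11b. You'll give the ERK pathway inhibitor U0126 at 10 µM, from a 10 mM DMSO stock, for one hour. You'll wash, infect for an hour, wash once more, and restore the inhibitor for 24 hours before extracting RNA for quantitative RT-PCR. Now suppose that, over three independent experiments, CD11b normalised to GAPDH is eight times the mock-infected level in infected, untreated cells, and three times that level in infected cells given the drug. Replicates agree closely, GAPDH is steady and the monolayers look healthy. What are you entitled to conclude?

Your treated cells receive two things that the untreated cells don't, U0126 and DMSO, so the solvent deserves a look. A thousandfold dilution leaves 0.1%. DMSO can alter differentiation and CD11b expression, but the familiar effect occurs in myeloid cells at around 1% or more over days, and it raises CD11b. Here a tenth of that dose would have to remove over 60% of the transcript while sparing GAPDH and the monolayer. That is unlikely. A matched vehicle belongs in the next run, but its absence doesn't overturn this result. The washes should do little to intact monolayers handled alike, and although they allow MEK to recover during the infection hour, inhibition is restored for the following 24 hours.

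The inhibitor itself could act less directly than you picture. Ten micromolar is a conventional dose for blocking MEK1/2, making that the likeliest target, although U0126 can also affect MEK5 signalling. Blocking the pathway might also reduce viral load and therefore the stimulus. That would change how the pathway contributes, while leaving the observed drug effect intact.

You can conclude that U0126 reduces infection-associated CD11b mRNA from eightfold to threefold, a fall of about 63%, or about 70% of the rise above mock. This supports a contribution of MEK–ERK signalling to the response. It doesn't establish direct control of the gene, a change in protein, or that the remainder is ERK-independent. Viral RNA in the same extracts, phospho-ERK and an unrelated MEK inhibitor would sharpen the mechanism.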